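A few milliwatts of flashing blue light, delivered just before and during a maze test, can stop mice from preferring an unfamiliar arm. This happens even in controls without the light-sensitive protein, possibly because the flashes distract them. With controls at chance, no memory deficit can show.

Bare stainless steel causes similar trouble in tests of antiviral coatings. Over long wet contact, the metal alone sharply reduces how much of some viruses can be recovered, so a good coating scores poorly against it. An inert plastic surface reveals the difference. In each case, the reference has already travelled where the treatment was supposed to go.

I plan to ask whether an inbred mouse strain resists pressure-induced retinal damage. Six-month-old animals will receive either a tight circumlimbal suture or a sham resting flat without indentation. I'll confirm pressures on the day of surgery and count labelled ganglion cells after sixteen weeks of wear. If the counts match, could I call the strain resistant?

My only reference is another sutured eye, and two groups can match because both are affected. The loop is my equivalent of the light or the steel. If it injures shams, I could describe a vulnerable strain as protected. Unlike chance performance in a maze, though, a depleted cell count would not announce itself, so I need unoperated mice as my plastic surface.

There is a specific reason for doubt. In rats, flat sutures that admit forceps and cause no immediate rise can bring sustained hypertension within three to five weeks, even after the eye stops growing. They seem to tighten, for unknown reasons. I can only suspect this in mice, but matching counts would not establish resistance.

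I'll tie shams very loosely, with gaps visible above the conjunctiva once the knot is finished, and measure every group weekly at the same hour. Before starting, I'll set a cutoff from this strain's baselines, require 80% of sham readings below it, and commit to reporting exclusions.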